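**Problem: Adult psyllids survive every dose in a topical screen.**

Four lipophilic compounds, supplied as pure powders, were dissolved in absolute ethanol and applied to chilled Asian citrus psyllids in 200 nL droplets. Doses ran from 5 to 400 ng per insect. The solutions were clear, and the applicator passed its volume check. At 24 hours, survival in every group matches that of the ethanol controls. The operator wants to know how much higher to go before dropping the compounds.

Repeat the same doses with 0.01% Tween-80 in every solution, including the control, before raising the dose or changing solvent. A fully dissolved compound can still fail to get into the insect, and ethanol alone can understate potency tenfold or more. The surfactant probably helps spreading and uptake on the waxy cuticle.

1. Bring 100 µL of Tween-80 to 10 mL with absolute ethanol, then dilute this hundredfold in ethanol.
2. Dissolve each compound in this vehicle at 2 mg/mL, giving 400 ng per droplet. Make all dilutions in the same vehicle.
3. Treat about ten adults per dose in each of three cohorts, alongside matched ethanol-only doses and controls.
4. At 24 hours, calculate (T − C)/(1 − C), where T and C are the proportions dead with treatment and with its own vehicle. Control mortality should stay below 10%.

Activity that appears only with Tween-80 means formulation was limiting. The evidence covers few compounds, so this comparison is your check. If both series fail, try other adjuvants or solvents, higher doses, synergists or injection.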